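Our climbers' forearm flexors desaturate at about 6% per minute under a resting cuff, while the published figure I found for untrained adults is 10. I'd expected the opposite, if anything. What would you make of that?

I wouldn't read it as a training effect yet. My best bet is a difference in method, because resting desaturation rates can differ twofold or more between instruments, and 6% per minute is an ordinary value. I also wouldn't necessarily expect climbers to be faster. A resting cuff measures resting oxygen use, whereas training mainly raises maximal capacity.

I'd consider these explanations, in order:

1. The device or analysis differs. Check your source's instrument, probe spacing, site and fitting window. Time-domain systems can give much shallower forearm slopes than some continuous-wave monitors, so if yours is time-domain and theirs was continuous-wave, that could explain the whole gap. Thenar figures from clinical monitors are often around 10% per minute and don't transfer to the forearm. Refit your data over their window.

2. Your climbers have a larger oxygen store. With more haemoglobin and myoglobin under the probe, the same consumption lowers saturation more slowly. If your device gives absolute concentrations, compare deoxyhaemoglobin slopes with controls on that same device. A fall of 6% per minute at 150 µM total haemoglobin represents the same consumption as 10% at 90 µM.

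3. The cuff lets some arterial blood through. Total haemoglobin would climb steadily during inflation. Use a correctly sized cuff, inflate rapidly to about 250 mmHg and confirm that the radial pulse disappears.

4. The resting conditions differ. Cool muscle consumes less oxygen, while recent gripping raises consumption. Allow ten minutes of rest in a warm room and no hard climbing for 24 hours. Record fat thickness too, although lean climbers should show steeper slopes on that account.

The quickest way to settle it is to run six to ten untrained people of similar build through your own setup. If they also come out near 6, the published figure simply isn't comparable.

If you're after the training adaptation, measure the recovery of oxygen consumption following exercise. Use 15 to 20 seconds of handgrip, then about 15 to 20 occlusions of 5 to 10 seconds over five minutes, and fit an exponential to their slopes. That rate constant reflects oxidative capacity and depends much less on the instrument's scale.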